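Holding a yeast culture at steady pH is the job of a buffer. Near neutrality, however, citrate-phosphate can itself delay growth considerably, for reasons still unknown. The general warning is that a protective ingredient, supplied in bulk, can change the very thing you want to measure.

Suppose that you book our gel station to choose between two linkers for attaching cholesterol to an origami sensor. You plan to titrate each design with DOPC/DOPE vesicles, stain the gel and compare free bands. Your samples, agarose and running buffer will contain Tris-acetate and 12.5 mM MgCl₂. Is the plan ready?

We would change it first. Magnesium protects your origami as buffer protects the culture, and it also has a side effect, though a different one. It can tie DNA directly to lipid headgroups, so both designs may appear well anchored and you could choose the poorer linker. This is not seen consistently across laboratories, so please check anchor-free origami with and without magnesium.

For the comparison itself, exclude magnesium from all four places: sample, vesicles, gel and tank. Do not rely on adding NaCl, which disperses after loading. Give the origami five 400 µL washes on a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6, confirm folding on our microscope, and use the same buffer for vesicles. Run in 0.5× TAE in ice water, and rank the linkers only if anchor-free origami stays unshifted at your highest lipid concentration.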